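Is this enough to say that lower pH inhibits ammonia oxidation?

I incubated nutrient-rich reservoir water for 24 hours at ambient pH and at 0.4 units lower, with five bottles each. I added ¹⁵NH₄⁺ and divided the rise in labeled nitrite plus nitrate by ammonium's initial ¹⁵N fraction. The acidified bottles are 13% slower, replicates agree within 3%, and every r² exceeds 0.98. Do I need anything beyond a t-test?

Yes, you need another measurement. Your calculation assumes that ammonium's ¹⁵N fraction, F, held steady all day. Meanwhile, the plankton were taking up tracer and releasing unlabeled ammonium. Faster recycling in the acidified bottles could account for the whole 13%.

Your quality checks would miss this. All replicates of a treatment share its bias, and an exponential fall in F to half its initial value makes a rate about 28% low while leaving r² near 0.99.

Here is how to settle it:

1. At each pH, set up one series with 1 µM ¹⁵NH₄⁺ and 1 µM ordinary nitrite, and another with 1 µM ¹⁵NO₂⁻ and 1 µM ordinary ammonium.
2. At 0, 8, 16 and 24 hours, determine the concentration and ¹⁵N fraction of both nitrite and nitrate. Destroy nitrite with sulfamic acid before the nitrate analysis.
3. Where possible, measure F at those times in the first series, and use its time average as your divisor.
4. In the second series, ammonia oxidation adds unlabeled nitrite, so ammonium labeling no longer matters. With f as nitrite's average ¹⁵N fraction during Δt, nitrite oxidation = Δ[¹⁵NO₃⁻] / (f × Δt), and ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.
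5. Verify that nitrate gains the ¹⁵N that nitrite loses, because other nitrite sources or sinks would invalidate this balance. Compare first-order rate constants too if ammonium is below saturation or unequal between treatments.
6. Work out the pH effect by each method. If their disagreement depends on pH, so does a bias. Claim inhibition only if it survives step 3 or 4.

Step 4 may not resolve very slow oxidation against a large nitrite pool. Evidence on how often dilution explains such decreases is thin, so yours could be real. For now, call your rates apparent and say that both explanations remain open.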